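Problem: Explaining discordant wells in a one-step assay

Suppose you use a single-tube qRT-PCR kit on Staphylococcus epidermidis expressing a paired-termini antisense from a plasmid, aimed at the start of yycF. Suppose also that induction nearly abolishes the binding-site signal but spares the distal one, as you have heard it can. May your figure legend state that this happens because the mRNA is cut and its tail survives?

No. You can state that binding-site signal collapses while distal signal persists, but cutting is only one candidate, alongside intact mRNA whose antisense partner blocks translation and hampers the reaction.

The pattern varies among laboratories, so verify yours. Beside the distal pair, use a primary pair with one primer inside the targeted region and one beyond it, which prevents exponential amplification of antisense or plasmid. Also assay equal parts induced and uninduced RNA together, treating a reading far below their linear average as interference. Report both positions, and write "may reflect" before any cause.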